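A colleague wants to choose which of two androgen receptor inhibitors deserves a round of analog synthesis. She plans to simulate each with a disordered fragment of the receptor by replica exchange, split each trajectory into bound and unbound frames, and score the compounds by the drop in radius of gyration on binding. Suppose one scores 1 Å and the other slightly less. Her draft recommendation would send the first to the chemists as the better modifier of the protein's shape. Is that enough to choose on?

That score cannot support the choice. In this fragment, unbound frames are about 1 Å more expanded than a separate ligand-free simulation, enough to produce the whole drop. Mean size can also stay flat while compact helical states gain population, and that gain depends on the ligand. She should simulate the fragment alone with the same protocol and similar length, then map free energy against size and helicity for that run and each bound ensemble. Rank the compounds on their gain in compact helical population over the ligand-free run, treating differences within blocking errors as ties.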